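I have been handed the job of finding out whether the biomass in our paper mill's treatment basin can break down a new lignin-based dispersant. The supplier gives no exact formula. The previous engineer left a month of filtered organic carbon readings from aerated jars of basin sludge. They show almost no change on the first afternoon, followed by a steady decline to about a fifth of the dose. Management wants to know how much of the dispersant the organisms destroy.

Those readings tell me only what left the water. The first afternoon clears the intact dispersant of rapid sorption, but pieces released later could be accumulating on flocs. I cannot apply a correction factor, because the evidence for this effect is thin and sorption was only inferred. I have to test our material.

I need oxygen uptake and dissolved carbon from the same bottles. I will aerate sludge overnight, wash it, and combine 120 mg/L solids with 35 mg/L test carbon. Replicate sealed bottles, including blanks, references and toxicity controls, will get pressure sensors and NaOH traps. Their headspace must cover the dose's demand plus roughly 1–1.3 mg oxygen per mg solids. I will hold them at 23 °C in the dark for 28 days, sampling carbon at both ends.

Oxygen in grams is 32ΔPV/(8.314T), with pressure drop, headspace volume and temperature in SI units. Lacking a formula, I will divide blank-corrected uptake by the dose's measured chemical oxygen demand and multiply by 100.

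That percentage is my answer. If it is under 60% and far below carbon removal, I will analyse the residues.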